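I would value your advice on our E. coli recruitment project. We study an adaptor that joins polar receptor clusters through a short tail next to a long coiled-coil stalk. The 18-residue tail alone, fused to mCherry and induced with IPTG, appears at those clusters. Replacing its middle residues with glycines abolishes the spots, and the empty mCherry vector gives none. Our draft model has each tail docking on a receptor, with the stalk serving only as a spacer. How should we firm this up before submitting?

A fluorescent spot reports the behavior of the whole fusion, including any contacts between tags. Since mCherry appears to self-associate weakly in bacteria, it could hold two tails together much as a stalk would. Your glycine construct and empty vector both lack a usable docking sequence, so they cannot distinguish single tails from paired ones. For now, the stalk's role is open.

I would build the plan around three matched tail fusions. Start with superfolder GFP made monomeric by V206K or V206R, and sequence your stock to be sure it does not retain the original valine. Then make one dimerizing version with alanine at 206 and another with N149Y. Leave the linker and tagged terminus unchanged. Agreement between the last two argues that pairing is what matters.

Next, express each GFP without the tail, and confirm that the complete adaptor reaches the clusters with the monomeric tag.

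Adjust IPTG until blots show similar amounts of intact fusion, because a more concentrated protein associates more readily. Grow three cultures per strain, inspect roughly 100 fluorescent cells from each, and record the fraction with foci.

Should the monomeric tail fusion localize, you can say that recruitment needs no added dimerizer, although tails might still associate with each other. Should only the dimerizing fusions localize, with free tags diffuse, describe the tail as sufficient when dimerized and reconsider the spacer model. Follow that result by adding a leucine zipper to the monomeric fusion and looking for restored spots. Should all the GFP tail fusions fail, report that recruitment depends on the tag for reasons unknown.

Finally, measure adaptor activity separately, since docking may preserve only part of it. Artificial pairing will not tell you the native subunit number. There is also little evidence on how widely mCherry behaves this way, which is why your own comparison should decide the model.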